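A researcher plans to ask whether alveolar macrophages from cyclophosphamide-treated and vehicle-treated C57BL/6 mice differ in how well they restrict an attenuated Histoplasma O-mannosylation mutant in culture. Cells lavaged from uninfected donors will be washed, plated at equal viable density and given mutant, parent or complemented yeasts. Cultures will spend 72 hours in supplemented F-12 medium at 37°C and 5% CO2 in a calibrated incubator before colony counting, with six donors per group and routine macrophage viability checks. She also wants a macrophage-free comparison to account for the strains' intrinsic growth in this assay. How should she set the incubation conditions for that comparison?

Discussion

The macrophage-free wells should show how each strain would have grown in the assay had the macrophages been absent. Their conditions should therefore depart from the cocultures only if something else systematically changes the environment that the yeasts experience.

Temperature deserves thought because defective O-mannosylation can weaken the fungal wall and reduce heat tolerance. In infected animals, cyclophosphamide might alter fever and so change mutant survival independently of macrophage activity. Here, however, the donors are uninfected and their cells sit in one calibrated incubator. Body temperature does not travel with them, and a monolayer cannot appreciably warm its medium. Any growth defect at 37°C will be captured by a control at 37°C, so a febrile temperature would only introduce a mismatch.

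Drug carryover is similarly unpersuasive. Cyclophosphamide requires activation in the liver, its active products are short-lived, and the lavaged cells are washed. Lasting changes in the macrophages are the subject of the experiment, while equal viable plating and viability checks address differences in cell survival. There is no reason to add drug to the control wells.

The medium could matter, because yeasts may grow differently in F-12 than in fungal broth or inside a phagosome. Yet a rich, shaken culture would measure growth under different nutrition and aeration, and acidifying the medium would imitate part of the macrophage effect she wants to measure. The parent and complemented strains will show whether the mutant has a particular disadvantage in supplemented F-12, and that baseline applies equally to both donor groups.

She should incubate each strain without macrophages in the same supplemented F-12 at 37°C and 5% CO2 for 72 hours, alongside the cocultures, with the same inoculum, volume, plate format and harvesting procedure. Colony counts from each donor's wells can then be expressed relative to the matching strain grown alone. There is very little doubt that this ordinary matched control is the right one, and it needs no additional incubation conditions.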